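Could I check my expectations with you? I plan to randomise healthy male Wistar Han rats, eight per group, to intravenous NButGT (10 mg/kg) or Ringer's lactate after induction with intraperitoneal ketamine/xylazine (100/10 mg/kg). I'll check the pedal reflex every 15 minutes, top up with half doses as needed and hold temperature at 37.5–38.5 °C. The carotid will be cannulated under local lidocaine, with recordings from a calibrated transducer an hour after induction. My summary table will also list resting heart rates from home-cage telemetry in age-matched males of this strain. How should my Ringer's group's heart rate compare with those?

The Ringer's group controls for NButGT, but it differs from the telemetry animals in being anaesthetised and acutely cannulated. A small volume of Ringer's lactate should do little to heart rate, so the comparison turns mainly on the anaesthetic.

Ketamine alone tends to raise heart rate through sympathetic stimulation. Xylazine, an α2-adrenoceptor agonist, reduces central sympathetic outflow and noradrenaline release and favours vagal slowing. At 100/10 mg/kg in rats, xylazine's effect normally dominates. Recording an hour after induction will not escape it, particularly if the half-dose top-ups also contain xylazine. As rough estimates, conscious adult males rest at 310–380 beats per minute, depending on age and time of day, whereas rats under this combination commonly run at 230–290. That gap is large enough to be obvious in the table.

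Cooling could slow the heart further, and surgical stimulation could accelerate it. Holding temperature at 37.5–38.5 °C largely removes the first effect, while lidocaine and the reflex checks limit the second. Neither precaution removes the pharmacological bradycardia, and residual stimulation at an adequate depth of anaesthesia is unlikely to offset it.

The Ringer's group should therefore have a clearly lower heart rate than the telemetry animals, by roughly 50–100 beats per minute, or 15–30%. This would be an expected effect of ketamine/xylazine and would not indicate illness, a vehicle effect or a faulty transducer. The table should label these values as anaesthetised and present telemetry as a separate conscious reference. NButGT should be judged against the randomised Ringer's group, with cumulative anaesthetic dose and time since the last top-up recorded, and any effect described as occurring under suppressed sympathetic tone. Establishing its effect on normal resting heart rate would require dosing conscious, telemetered rats.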